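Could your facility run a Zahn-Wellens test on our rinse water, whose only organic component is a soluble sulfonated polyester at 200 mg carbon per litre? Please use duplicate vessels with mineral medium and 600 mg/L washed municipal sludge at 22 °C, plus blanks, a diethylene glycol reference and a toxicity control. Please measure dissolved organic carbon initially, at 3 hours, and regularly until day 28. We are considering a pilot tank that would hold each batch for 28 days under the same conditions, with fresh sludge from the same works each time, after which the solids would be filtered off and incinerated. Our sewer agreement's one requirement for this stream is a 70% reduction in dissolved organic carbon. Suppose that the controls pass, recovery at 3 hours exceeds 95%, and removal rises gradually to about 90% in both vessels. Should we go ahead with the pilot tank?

A fall in dissolved organic carbon shows that material has left solution, which can happen through biodegradation, stripping, precipitation or sorption to sludge. Stripping is implausible for a nonvolatile, charged polymer. Recovery above 95% at 3 hours excludes substantial rapid sorption or precipitation, while the reference and toxicity controls show that the sludge is active and tolerates the rinse water. Agreement between the duplicates makes a vessel fault unlikely.

Slow sorption is harder to exclude. A polymer can gradually penetrate flocs or bind to newly formed biomass, producing a curve that resembles microbial adaptation. Diethylene glycol barely sorbs, so its behaviour cannot settle the matter. Some of the 90% could therefore be intact polyester in the solids, and a claim of mineralization would need evidence such as carbon dioxide evolution.

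Would that change the pilot's performance? Sorption causes trouble when reused sludge becomes saturated, when contact time is shortened, or when disposal of the solids releases the polymer. Here every batch receives fresh sludge at the same loading for the same 28 days, and the solids are burned. Sorbed and degraded polymer both count towards the agreement, which asks only for less dissolved carbon. Distinguishing them would add expense without altering the decision.

The reported removal is corrected for the blank, whereas the sewer will also receive any carbon released by the sludge. However, 90% removal leaves about 20 mg/L against an allowance of 60 mg/L. Washed sludge at 600 mg/L is unlikely to contribute the intervening 40 mg/L, and the blanks will show its contribution directly. Seasonal changes in the sludge and poorer aeration at scale could also consume some of that margin, but measuring such effects is the purpose of a pilot.

The test is suitable as requested, and the supposed results would justify going ahead with the tank, checking dissolved carbon in each filtered batch before discharge. Confidence that it can meet the 70% requirement is fairly high, although the fraction actually biodegraded would remain unknown.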